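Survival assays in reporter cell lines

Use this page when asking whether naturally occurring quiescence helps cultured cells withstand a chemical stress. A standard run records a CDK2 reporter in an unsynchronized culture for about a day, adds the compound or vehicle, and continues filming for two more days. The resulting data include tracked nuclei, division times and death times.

The customary comparison fixes two groups at dosing, but stress often makes cycling cells quiescent, and their improved survival conceals protection.

1. Quantify CDK2 through the last frame, including in descendants, because states change after treatment.
2. Assign lineages to already quiescent, converting or persistently cycling classes, because pooling the last two dilutes the contrast.
3. Report each class's size and survival, since conversion varies widely between stresses.
4. Run p21-knockout and wild-type cells under stress and vehicle, because protection predicts extra stress-induced death when quiescence is unavailable. Treat this as support, since p21 has other roles.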